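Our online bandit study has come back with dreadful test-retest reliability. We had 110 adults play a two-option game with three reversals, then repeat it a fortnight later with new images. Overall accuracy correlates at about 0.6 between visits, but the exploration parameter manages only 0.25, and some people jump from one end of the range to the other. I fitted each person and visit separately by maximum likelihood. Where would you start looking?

I'd start with the fitting. Separate maximum likelihood fits are noisy in a task like this, and jumps across the whole range usually mean poorly constrained estimates. Inverse temperature trades off against learning rate, and becomes almost unidentifiable in people who nearly always pick the better option. Plot the two parameters against each other, and see whether your jumpers sit at the bounds or have learning rates near zero.

The quickest test is parameter recovery. Simulate 110 people twice with identical, plausible parameters on your actual schedules, refit them, and correlate the visits. That gives the reliability you'd get if nobody changed. If it's near 0.25, estimation noise is enough to explain your result.

The fix is to fit both visits in one hierarchical model, in Stan for example, with log inverse temperature, logit learning rate, a mean shift for practice, and correlated individual effects across visits. Report that correlation with its interval, since correlating the shrunken estimates afterwards can flatter it. For a quick preview, refit each visit with weak priors and 10 to 20 starting points.

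If recovery is good, suspect the model next. Inverse temperature absorbs whatever you leave out, so try adding choice stickiness and updating of the unchosen option, and check that simulations reproduce the choice curves around reversals. Also look for disengaged online participants, using responses under about 200 ms and long runs on one key, and apply the same exclusions to both visits.

Finally, people may really have changed, because they return expecting reversals. Faster switching at the first reversal of visit two would point to this, and a practice block with a reversal should reduce it next time.

If reliability stays low, use accuracy or win-stay and lose-shift rates for individual differences, checking their reliability too. Your 0.6 shows the task captures something stable, and you can simulate how many more trials and reversals the parameter needs before recruiting again.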